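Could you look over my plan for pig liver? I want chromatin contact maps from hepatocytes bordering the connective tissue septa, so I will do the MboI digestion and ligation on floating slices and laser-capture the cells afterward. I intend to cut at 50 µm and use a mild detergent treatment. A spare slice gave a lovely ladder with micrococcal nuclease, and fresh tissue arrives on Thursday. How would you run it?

Cut at 8–10 µm instead. MboI is likely to digest 50 µm slices poorly, and your ladder cannot reassure you, since micrococcal nuclease works at thicknesses where MboI struggles. Fix small blocks in 1% paraformaldehyde for 4 h at 17°C and quench with glycine. That should make thin slices sturdy enough for 1.2% SDS at 65°C for an hour, followed by Triton quenching.

The limit comes from mouse liver, so first digest 10, 20 and 50 µm pig slices with MboI itself. Proceed where the DNA drops to a shorter smear and ligation restores a tight, high band.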